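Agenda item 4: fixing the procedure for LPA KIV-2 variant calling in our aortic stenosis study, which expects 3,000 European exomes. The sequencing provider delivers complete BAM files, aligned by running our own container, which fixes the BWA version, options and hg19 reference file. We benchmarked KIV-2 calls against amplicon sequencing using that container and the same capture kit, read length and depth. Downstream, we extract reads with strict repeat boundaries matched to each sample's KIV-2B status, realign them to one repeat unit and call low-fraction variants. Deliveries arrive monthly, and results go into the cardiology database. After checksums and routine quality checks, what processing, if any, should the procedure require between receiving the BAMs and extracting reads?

What worries me about KIV-2 is that the reads have several nearly identical places to go in the reference. Extraction by coordinates works only if the aligner distributes them as it did when the boundaries were validated. A different build, extra contigs or different handling of multiple hits could move reads across those boundaries and alter low variant fractions. That would be my reason to return outside BAMs to FASTQ and align them again.

But these BAMs come from our own container, with the same BWA version, options and hg19 file as the benchmark. Realigning would repeat the same computation. Thread count or read order might change a few ties between equivalent placements, but that variation was already inherent in the benchmarked method, and another run would not remove it.

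Could reads have been lost before delivery? Dropping those with zero mapping quality would be serious here, since that describes much of the repeat. The files are complete, though, and checksums cover damage in transfer. Capture kit, read length and depth also match, so I have no reason to expect different representation of the repeat units or a different detection limit. Adding base recalibration or a new filter would only move us away from what we compared with amplicon sequencing.

I also wonder about KIV-2B, whose sequence differences can masquerade as variants. The status-matched boundaries already address that, and realignment to one unit follows extraction, so neither calls for an earlier step. Monthly delivery could invite software drift, but the container fixes the software, and a larger cohort does not change how each sample is processed.

The procedure should require no additional processing. After checksums and routine quality checks, extract reads directly from the delivered BAMs and continue as benchmarked. I am confident in this because production reproduces the conditions we validated.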